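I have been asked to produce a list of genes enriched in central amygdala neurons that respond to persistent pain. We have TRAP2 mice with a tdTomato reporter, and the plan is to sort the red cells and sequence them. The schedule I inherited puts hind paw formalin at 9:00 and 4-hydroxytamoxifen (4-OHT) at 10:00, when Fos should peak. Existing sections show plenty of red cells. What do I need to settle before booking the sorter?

My gene list depends on which cells turn red. Handling and needle puncture also activate this region, and the CreER they induce lingers, so dosing at 10:00 risks sorting those cells too. I'll dose at 14:00, when that response should have faded while formalin activity persists. Five hours rests on preliminary evidence, so I'll first pilot formalin and saline at two and five hours, alongside 4-OHT alone. I'll keep the delay where saline approaches baseline and formalin stays high, even if that leaves fewer cells to sort.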